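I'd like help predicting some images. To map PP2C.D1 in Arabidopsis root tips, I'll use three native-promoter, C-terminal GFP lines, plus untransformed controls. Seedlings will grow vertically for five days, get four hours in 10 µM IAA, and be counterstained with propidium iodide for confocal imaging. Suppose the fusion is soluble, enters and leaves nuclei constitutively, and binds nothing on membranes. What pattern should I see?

My green channel will report GFP wherever it sits, plus any autofluorescence. A soluble fusion that shuttles continuously should occupy both cytosol and nucleoplasm, with their relative brightness set by import and export rates.

Could I get that picture without the fusion? Root tips have little chlorophyll, and their background comes mostly from walls and damaged cells, so it is unlikely to mimic filled, living nuclei. Auxin-treated untransformed roots at identical settings will show me that floor.

I also wonder about a false membrane signal. In elongating cells, the vacuole squeezes the cytoplasm into a rim that can merge optically with the propidium iodide outline. However, meristem cells have ample cytoplasm, so I can readily distinguish a filled cell from an outlined one there.

In expressing cells of all three lines, I therefore expect diffuse green cytoplasm and green nuclei, usually with dimmer nucleoli, and dark vacuoles. Elongated cells should show a nucleus, a thin rim and occasional cytoplasmic strands, without true plasma membrane enrichment. Propidium iodide will outline the walls and stain nuclei only in damaged cells. IAA may alter brightness and which cells are detectable, but the pattern should remain nuclear and cytosolic.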